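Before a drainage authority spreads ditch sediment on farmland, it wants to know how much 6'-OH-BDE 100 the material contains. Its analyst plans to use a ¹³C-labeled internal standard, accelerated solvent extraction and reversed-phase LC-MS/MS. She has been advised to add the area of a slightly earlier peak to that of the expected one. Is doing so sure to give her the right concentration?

No. Summing is a workable default, but it has not been proven more accurate than integrating the parent alone, and it assumes that the two compounds give similar detector responses.

The reason to use it is that, in this kind of sediment analysis, native and labeled 6'-OH-BDE 100 each give a second, slightly earlier peak, and accelerated solvent extraction enhances it. The basis for this is one laboratory's bench experience, without a matched comparison of extractions. Discarding the earlier peak as interference leaves out signal associated with both the analyte and its label.

The procedure has six steps.

1. Add a known amount of label to the weighed sediment before extraction.
2. Record quantification and confirmation transitions.
3. Locate both peaks in the labeled channel of every injection. Matrix can shift retention times, but the label essentially coelutes with the native compound.
4. Integrate both peaks in both channels and calculate R = (native parent + native earlier)/(labeled parent + labeled earlier).
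5. Process the calibration standards identically. Convert R to a native-to-label amount ratio from that curve, multiply by the amount of label added, and divide by the dry sediment mass.
6. Spike blank sediment with native compound and label before extraction. Calculate relative recovery as 100 × amount found/amount added.

Expect a relative recovery of about half even after summing. The cause of this shortfall is unknown, and it shows that a matching label does not guarantee accuracy. Mark any detection that rests on the earlier peak alone as tentative, since an unrelated environmental isomer can have the same transitions and retention time.

For the ditch sediment, the analyst should sum both peaks in each channel and give the authority every concentration together with the measured recovery.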